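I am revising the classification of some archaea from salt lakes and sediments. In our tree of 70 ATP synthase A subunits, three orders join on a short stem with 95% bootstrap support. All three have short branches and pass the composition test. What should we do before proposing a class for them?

Check whether low divergence alone picks out those orders. Conserved sequences can be left together when faster relatives are pulled elsewhere, which neither bootstraps nor composition tests exclude.

Order the taxa by unique substitutions at otherwise conserved columns, and by how often they attract 100 random, average-composition sequences in separate parsimony runs. Strip out those attracting at least 5% and recalculate, about four times, to uncover moderately fast lineages.

Should your orders keep coming last, withhold the class until other genes support it. The approach is thinly tested and cannot prove them unrelated.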